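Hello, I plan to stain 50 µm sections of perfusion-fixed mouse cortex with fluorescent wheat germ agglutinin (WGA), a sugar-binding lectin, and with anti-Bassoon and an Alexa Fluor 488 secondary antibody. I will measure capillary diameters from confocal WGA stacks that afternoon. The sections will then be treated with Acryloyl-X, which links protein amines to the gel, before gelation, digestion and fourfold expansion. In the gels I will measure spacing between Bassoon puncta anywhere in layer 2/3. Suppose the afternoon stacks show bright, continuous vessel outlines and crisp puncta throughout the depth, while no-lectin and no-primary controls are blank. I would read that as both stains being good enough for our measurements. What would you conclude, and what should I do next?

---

My first question is whether a stain that looks good before expansion will still be there afterwards. Retention depends on the label being linked to the gel and keeping its fluorophore through polymerisation and digestion. Sugars generally lack the amines that Acryloyl-X needs, which makes me pause over WGA. But the lectin is itself a protein, and, more decisively, the capillary diameters are measured that afternoon. Even complete loss of WGA during digestion would cost no data.

Could I need the vessels later as landmarks? That would matter if the puncta had to be located relative to particular capillaries. They can be anywhere in layer 2/3, which can be found from the pial surface and the section's anatomy, so that concern goes too.

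Bassoon is the signal that must survive. It is detected with ordinary antibodies carrying accessible amines, just what this anchoring chemistry was designed for. I know Alexa Fluor 488 to be among the dyes that tolerate gelation and digestion well, unlike some cyanines. Expansion will dilute the signal, but a concentrated active-zone protein with crisp initial staining is a favourable target.

Penetration could fail in a 50 µm section, yet puncta are clear throughout the depth. Autofluorescence or stray secondary binding could mimic staining, yet the omission controls are blank. WGA also binds sugars outside vessels, but bright, continuous outlines mean that the walls can be traced. Finally, the afternoon imaging might bleach some Bassoon signal, although a few confocal fields leave plenty of layer 2/3 untouched.

None of these gives me a reason to alter the workflow. The stacks cannot prove how bright the gels will be, but the only label required there is being used in a routine way, and I am fairly confident it will work.

I would accept both stains as fit for their respective measurements. Measure the capillaries, then anchor, gel, digest and expand as planned, converting Bassoon spacings to tissue distances with the measured expansion factor as usual.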